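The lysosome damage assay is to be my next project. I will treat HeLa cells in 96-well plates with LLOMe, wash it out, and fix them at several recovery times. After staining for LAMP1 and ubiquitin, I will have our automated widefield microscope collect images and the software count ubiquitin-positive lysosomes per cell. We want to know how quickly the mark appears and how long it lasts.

The software will count only spots that rise above their surroundings, and widefield images include out-of-focus light. A zero could therefore mean either no ubiquitin or too little contrast.

There is a tentative precedent in Legionella work. One lab found that bright cytosol hid vacuolar polyubiquitin in U937 cells, though it showed no data and other labs score those cells intact. I cannot infer that my lysosomes will be hidden, but a pilot plate is cheap.

1. I will prepare vehicle wells and wells given an LLOMe treatment known to cause lysosomal ubiquitination. Galectin-3 staining in parallel wells will confirm damage independently.
2. I will fix, permeabilize and stain the cells intact, leaving the ubiquitin antibody out of a few wells to reveal background from other sources.
3. I will image them all on the actual plate microscope with one unsaturated exposure per channel. Automatic exposure must be off so that the wells are comparable.
4. I will look at the images myself. The positive wells should show distinct ubiquitin on LAMP1 structures, vehicle wells should show little, and the software should agree.
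5. If wells lacking the primary are bright, I will correct blocking or acquisition. If the cytosol is dim and spots are missing, concealment is unlikely, so I will check the antibody, permeabilization and LLOMe treatment.
6. If haze from the ubiquitin antibody covers the positive control, I can try staining lysosomes isolated from a postnuclear supernatant, handling both conditions alike. Damaged lysosomes may be lost along the way, so that preparation must pass the same control comparison.
7. Until one preparation distinguishes the controls, I will enter ubiquitination as not assessable and keep those wells off the recovery curve.

The pilot plate comes first. If its controls separate cleanly, I will lock the settings and run the time course in intact cells.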